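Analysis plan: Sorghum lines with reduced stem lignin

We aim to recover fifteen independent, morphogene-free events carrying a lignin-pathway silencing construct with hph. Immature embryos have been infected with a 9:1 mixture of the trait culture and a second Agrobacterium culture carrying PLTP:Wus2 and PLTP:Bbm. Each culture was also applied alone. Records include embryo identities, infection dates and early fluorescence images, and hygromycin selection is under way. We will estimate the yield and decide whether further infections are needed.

Yields from mixed cultures can collapse when a weak promoter such as Axig1 drives Wus2, because trait-only cells depend on protein made by adjacent cells. Adding embryos is then unlikely to help. Our vector already expresses Wus2 from the strong PLTP promoter, so we will retain it and estimate yield in the ordinary way.

Every rooted plant will undergo PCR for the silencing construct, hph, Wus2 and Bbm. Escapes and morphogene carriers will be excluded. Remaining plants that share an embryo will be compared by adaptor-ligation PCR of T-DNA junctions, disregarding bands also present in wild type. Matching patterns will count as one event.

Yield will be the number of independent, morphogene-free events divided by the number of embryos infected with the mixture. Controls will be reported separately, and fluorescence will serve only as a delivery check.

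If we have fewer than fifteen events, we will divide the shortfall by the observed yield and double the result to size further infections. Until then, scheduling will provisionally assume about one event per ten embryos.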